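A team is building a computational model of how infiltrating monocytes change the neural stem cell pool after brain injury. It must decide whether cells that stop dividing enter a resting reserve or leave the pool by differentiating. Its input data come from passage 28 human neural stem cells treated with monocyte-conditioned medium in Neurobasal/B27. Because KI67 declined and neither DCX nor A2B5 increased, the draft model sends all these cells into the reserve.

Begin with how the counts arise. Setting death aside, a cell that leaves the cycle either rests or differentiates, so the draft effectively calculates:

gain in resting cells ≈ loss of cycling cells − gain in differentiating cells.

This is only rough, since early lineage markers can overlap with KI67. It nevertheless shows that any differentiation the culture fails to reveal gets credited to quiescence.

Two features of these data could shrink that last term. Neurobasal/B27 can prevent the DCX and A2B5 increases while sparing the fall in KI67. Extended passaging can erase the glial increase and trim the neuronal one by about a third. The predicted reserve could thus reflect culture conditions, and each step of the remedy follows from that.

1. Because the base can limit the response, repeat the measurement in KnockOut DMEM/F-12 plus 2% B27, with Neurobasal/B27 in parallel and a shared conditioned batch. Assess both using replicate scatter and a known inducer.

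2. Because culture age also limits it, use cells below passage 10, however normal the older cells' SOX2 staining or spheres appear.

3. Because the conditioning medium travels with the signal, use serum-free StemPro neural medium for 48 hours at one million monocytes per millilitre, and confirm viability. RPMI with 10% serum inhibits differentiation, while Neurobasal/B27 compromises monocytes.

4. Because adding medium also changes the culture, match 5%, 12.5% and 25% doses with identically incubated cell-free medium, and stain after eight days.

5. Because masking means that the treatment effect differs between bases, examine the interactions in `percent positive ~ conditioning × basal medium × dose + (1 | experiment)` for each marker. Include donor effects and conditioning × passage if those vary.

If lineage markers rise, the model needs a differentiation route. If they stay level in young cells across media where the inducer works, quiescence becomes a reasonable hypothesis. Meanwhile, keep both routes and flag the existing data as potentially masked. The masking evidence is preliminary, comes from one line and has no known mechanism, and early markers in a dish cannot fix final fates in an injured brain.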